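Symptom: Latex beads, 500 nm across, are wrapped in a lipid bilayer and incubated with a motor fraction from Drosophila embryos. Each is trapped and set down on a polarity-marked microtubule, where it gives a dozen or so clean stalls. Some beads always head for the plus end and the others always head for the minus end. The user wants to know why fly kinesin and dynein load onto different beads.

Likely cause: They may share beads. Only a small patch of surface reaches the microtubule, and a working bead probably rotates little, so all twelve stalls can come from the same motors.

Remedy: Raise the bead clear of the microtubule and coverslip. Turn the trap off briefly, watching it tumble, then recapture it and record on the same microtubule. Clear stalls in each direction establish both motors. Count each placement as one trial. Before calling a bead one-way, collect six active placements if the directions are equally common, and more if one dominates.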